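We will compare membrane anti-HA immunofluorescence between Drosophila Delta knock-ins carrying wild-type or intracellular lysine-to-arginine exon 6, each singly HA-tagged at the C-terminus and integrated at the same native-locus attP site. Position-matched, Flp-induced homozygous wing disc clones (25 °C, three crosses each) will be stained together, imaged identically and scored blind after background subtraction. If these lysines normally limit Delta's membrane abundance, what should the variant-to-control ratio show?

Each Delta molecule carries one HA tag, and each homozygous clone has two copies of its allele under native regulation, so background-subtracted membrane fluorescence tracks the amount of Delta there. Intracellular lysines are the attachment sites for ubiquitin, which promotes endocytosis and degradation. Arginine preserves the positive charge but cannot accept ubiquitin, so any removal that depends on those lysines should slow.

The tag or the integration could alter Delta's level or distribution, but both alleles carry the same tag and occupy the same site. Shared effects will largely divide out of the ratio, and the HA epitope contains no lysine that could restore ubiquitination to the variant. A difference can therefore be assigned to the substitutions.

If the lysines normally limit membrane abundance, the variant-to-control ratio should be greater than one, with brighter cell outlines in variant clones than in position-matched controls across all three crosses. How far it exceeds one will depend on how much of Delta's removal requires those lysines.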